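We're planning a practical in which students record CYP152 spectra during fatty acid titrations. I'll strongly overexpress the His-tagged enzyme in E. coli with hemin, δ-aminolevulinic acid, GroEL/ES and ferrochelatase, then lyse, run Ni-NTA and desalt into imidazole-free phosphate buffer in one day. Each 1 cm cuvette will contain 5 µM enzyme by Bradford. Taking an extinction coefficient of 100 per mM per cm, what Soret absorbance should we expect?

Imidazole can distort a P450 spectrum, but your desalting step deals with that.

The weaker link is predicting a cofactor's signal from a protein concentration. That calculation assumes one cofactor in every molecule, and overestimates the signal by however many are vacant.

Your numbers give 0.5 at full heme occupancy. Yet overexpressed CYP152s can be only 40-55% occupied even in cultures as well supplied as yours, a shortfall that remains unexplained. You could therefore see just 0.2 to 0.3, and students might blame their dilutions.

You can improve this, because much of the apoprotein takes up heme once the cells are broken. Start a day earlier, measure total protein in the clarified lysate, and add 0.02 mg hemin per mg. For 30 mL at 15 mg/mL, that is 9 mg. Incubate for 16 hours, spin out the precipitate, and purify as planned. Occupancy should approach 75%, so expect an absorbance a little under 0.4, and check one cuvette before printing the handout.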